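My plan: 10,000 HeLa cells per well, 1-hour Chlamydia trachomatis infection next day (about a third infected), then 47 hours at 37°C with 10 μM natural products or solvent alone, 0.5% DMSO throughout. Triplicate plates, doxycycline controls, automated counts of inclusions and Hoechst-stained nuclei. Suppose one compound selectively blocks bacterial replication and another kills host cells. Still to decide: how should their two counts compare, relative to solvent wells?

In a solvent well, about a third of the cells take up bacteria, which convert to the replicating form over the first several hours and then divide inside an expanding inclusion. The uninfected majority keeps proliferating, probably approaching confluence in a 96-well plate. HeLa cells generally tolerate 0.5% DMSO, and every well shares that exposure. Compounds arrive after entry but before bacterial replication, so a replication blocker leaves tiny, stalled compartments that mostly escape counting.

One concern is whether infected cells are still present at 48 hours, when the cycle is finishing and fast strains begin to lyse their hosts. Most inclusions should remain countable then, while newly infected neighbours will have had too little time to form large ones. Lysis would have to remove most control inclusions to obscure strong inhibition. Modest lysis and slower division of infected cells instead mean that protected wells may contain somewhat more nuclei than solvent wells.

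Hoechst also stains bacterial DNA, so some inclusions could be counted as nuclei, making a successful inhibitor appear to reduce cell number. With only a third of cells initially infected, and inclusions distinguishable by texture and their own label, this should be a small segmentation error. The doxycycline wells would reveal it.

A cell exposed to a lethal compound has nearly two days to round up and detach, taking its bacteria with it. Some dead cells may remain and stain, but their shrunken, bright nuclei can be excluded.

The selective compound should therefore give far fewer inclusions, with any survivors smaller, and nuclear counts near or slightly above solvent, resembling doxycycline. The host-killing compound should reduce both inclusions and nuclei sharply. Inclusion counts alone may look alike, so both counts should be reported as percentages of solvent. Inclusions per nucleus will fall with the selective compound but become unreliable when few cells survive.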